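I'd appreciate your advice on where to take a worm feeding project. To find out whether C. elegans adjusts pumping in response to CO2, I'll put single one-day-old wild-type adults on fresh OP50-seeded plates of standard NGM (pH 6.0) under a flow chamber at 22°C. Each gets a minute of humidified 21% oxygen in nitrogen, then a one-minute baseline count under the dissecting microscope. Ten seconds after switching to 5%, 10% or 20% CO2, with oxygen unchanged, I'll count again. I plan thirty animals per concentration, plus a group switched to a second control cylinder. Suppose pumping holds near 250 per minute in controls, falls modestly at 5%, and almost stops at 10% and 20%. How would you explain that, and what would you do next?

CO2 is a small, uncharged molecule that diffuses into an animal as thin as a worm within seconds. There it can act on sensory neurons or form bicarbonate and protons inside cells. Pumping is driven by pharyngeal muscle and paced by neurons, so it can change just as quickly. Your design holds oxygen constant, and the second control cylinder accounts for the disturbance of switching gases.

CO2 also dissolves in the agar, which raises the question of whether the worms are responding to a more acidic plate. However, standard NGM contains about 25 mM phosphate, and at pH 6.0 most dissolved CO2 stays un-ionised. Even at equilibrium with 10% to 20% CO2, I would estimate a fall of only roughly 0.2 to 0.3 pH units. Worms feed over a much wider range than that, so it cannot plausibly explain a near halt.

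I would read your result as rapid, concentration-dependent inhibition of feeding by CO2, with the steep part of the response between 5% and 10%.

Next, return the animals to control gas and time their recovery, since prompt resumption would show a reversible suppression. Add concentrations between 5% and 10%, and record video to measure the delay before pumping slows.

Then ask which pathway is responsible. Test gcy-9 and tax-4 mutants and animals lacking the BAG neurons to see whether the known CO2 avoidance machinery is needed. Test egl-3 and unc-31 mutants for a role of neuropeptides. Use both an intermediate concentration and 10%, and compare each animal with its own baseline, because some mutants pump differently at rest. If a mutant keeps pumping, cell-specific rescue can locate where that gene acts. If all of them still stop, look at a direct effect on the pharyngeal muscle or its neurons, such as intracellular acidification.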